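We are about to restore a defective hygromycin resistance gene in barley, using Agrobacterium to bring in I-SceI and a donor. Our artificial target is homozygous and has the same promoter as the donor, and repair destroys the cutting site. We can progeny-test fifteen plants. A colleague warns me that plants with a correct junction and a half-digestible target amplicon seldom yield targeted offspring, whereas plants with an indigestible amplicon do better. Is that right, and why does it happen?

Yes. Some half-cut plants owe their junction to recombined donor integrated elsewhere, which occurs even without I-SceI. Those copies could arise through extrachromosomal recombination or ectopic targeting. Other plants never transmit the junction, perhaps through chimerism. Resistant plants, about a tenth of transformants, are better bets, though some fail. Their resistance might reflect a very active nuclease or merely early cutting.

Digest beside a fully cutting starting-line control, and fill your fifteen places with resistant, junction-positive plants first, including oversized junctions if that flaw is acceptable. Then confirm inheritance and both ends in their offspring.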